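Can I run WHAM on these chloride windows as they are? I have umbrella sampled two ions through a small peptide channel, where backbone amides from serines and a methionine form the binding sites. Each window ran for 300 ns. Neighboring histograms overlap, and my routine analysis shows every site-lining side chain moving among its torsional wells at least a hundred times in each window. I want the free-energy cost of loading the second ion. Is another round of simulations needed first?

Go ahead and run ordinary WHAM on the two ion positions. Discard the equilibration period, combine all the windows, and estimate uncertainty from blocks longer than the correlation time. Confirm that the first and second halves of the data give similar maps. Then integrate the Boltzmann weight over the singly and doubly occupied regions and take ΔG = −kT ln(P₂/P₁), stating how you defined each region and confined the unbound ion.

Another round would be needed if a residue that binds the ions through its backbone changed rotamer only rarely. Its side chain can influence that backbone even while pointing away from the pore, so short windows would hold arbitrary mixtures of different binding sites. That can erase a real minimum despite good histogram overlap. The remedy then is a separate map with each rotamer restrained, plus torsional profiles at each occupancy.

Your side chains switch at least a hundred times in every window, so each window already averages over their rotamers. Dihedral restraints would only split up an equilibrium average that you already have.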